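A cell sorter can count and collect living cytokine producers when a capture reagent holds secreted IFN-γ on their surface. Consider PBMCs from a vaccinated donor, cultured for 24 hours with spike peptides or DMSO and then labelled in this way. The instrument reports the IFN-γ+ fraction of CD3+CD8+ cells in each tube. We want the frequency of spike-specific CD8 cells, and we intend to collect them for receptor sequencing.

Positive events arise in two stages. First, a fraction p of conventional CD8 cells recognises peptide and secretes IFN-γ. That cytokine then activates MAIT, γδ and NK cells, potentially the majority of producers by 24 hours.

CD3 gating removes NK cells. Let MAIT and γδ cells occupy fractions f and g of the CD8 gate, with induced response rates m and d. With a small spontaneous background b:

Peptide signal ≈ b + (1 − f − g)p + fm + gd.

In DMSO the first stage never occurs, so the signal is just b. Subtraction therefore leaves fm + gd intact. Requiring CD69 retains those terms too, because bystanders upregulate it. Taking illustrative values of p = 0.4%, f = 0.08, m = 10% and g = 0 gives about 1.2%, triple the truth.

To recover p, make f and g zero: exclude TCRγδ+ and Vα7.2+CD161-high cells before gating CD8, divide by the remaining CD8 count, and subtract identically gated DMSO. Alternatively, keep m and d near zero by stimulating for about eight hours.

The size of the bias in capture assays is uncertain, so backgate the positives by lineage before sorting.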